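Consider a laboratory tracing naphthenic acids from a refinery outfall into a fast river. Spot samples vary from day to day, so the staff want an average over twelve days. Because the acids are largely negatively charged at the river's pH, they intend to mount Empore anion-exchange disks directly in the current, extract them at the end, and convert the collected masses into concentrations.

Two separate limits govern such an exposure. The first is the life of the disk. Whatever the analyte, an exposed disk can begin losing its integrity after roughly a week in rapid flow, leaving material that is troublesome even to handle. Bare disks therefore belong in qualitative surveys of one to four days. Longer work requires a 0.2 µm polyethersulfone membrane. Because durability has been little explored, spare disks should be tried at the site.

The second limit is the duration of linear uptake. With acidic herbicides, even a protected disk may reach half its equilibrium load within about six days, and other acids need their own calibration. After verifying recovery, expose the complete assembly to a maintained, measured concentration C and fit the mass to M(t) = M∞(1 − exp(−kt)). The sampling rate Rs is the slope of mass against time, up to ln(2)/k, divided by C. Field concentration is then M/(Rs × t). If twelve days exceeds that half-time and including the later points lowers the slope appreciably, divide the period among successive samplers.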